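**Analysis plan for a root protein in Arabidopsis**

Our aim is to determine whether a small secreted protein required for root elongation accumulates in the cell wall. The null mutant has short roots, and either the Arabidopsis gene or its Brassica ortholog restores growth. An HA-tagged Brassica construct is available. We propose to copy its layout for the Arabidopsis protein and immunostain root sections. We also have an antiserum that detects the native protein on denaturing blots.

**Basis for inclusion.** A fusion will enter the localization analysis only after it restores root growth. In small secreted fungal proteins, the same tag at the same position can spare one ortholog and inactivate another, and the inactive form can reach the native compartment. For these plant proteins we will treat tolerance as unknown and allow time for complete failure. Neither a strong band, wall staining nor success with the other ortholog will qualify a construct.

**1. Build matched lines.** Each fusion and its untagged counterpart will share a signal peptide, regulatory sequences and mutant background. We will obtain about three independent lines per construct.

**2. Measure rescue.** We will grow these beside the empty-vector mutant and the wild type, measure roots at the same age and report each line separately. The primary comparison is between each fusion and its own untagged complement. Intermediate growth will be reported as partial rescue.

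**3. Investigate failures.** We will compare secreted fusion with secreted untagged protein, using medium from liquid-grown seedlings or an extracellular wash. If the fusion is scarce, we will address expression. If it is well secreted, the first thing to try will be another tag, position or ortholog. One failed tag will not exclude that site. Every replacement will return to step 2.

**4. Image.** Rescuing lines will be stained beside untagged controls under identical settings. If only the Brassica fusion works, it will serve as a surrogate.

**5. Compare with native protein.** We will fractionate tagged and wild-type roots and blot for the fusion, the native protein and compartment markers. The existing antiserum is suitable because the samples are denatured. Agreement supports the compartment, though not finer patterns such as puncta.

**Decision.** We will report wall localization when a fusion restores growth comparably to its untagged counterpart, stains the wall and fractionates there with the native protein.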